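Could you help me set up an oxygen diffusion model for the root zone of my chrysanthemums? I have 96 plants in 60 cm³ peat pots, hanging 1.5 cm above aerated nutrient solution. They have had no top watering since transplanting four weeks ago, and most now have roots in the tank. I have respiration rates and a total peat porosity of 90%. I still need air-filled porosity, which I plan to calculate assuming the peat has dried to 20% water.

Check that 20% first. As few as three wet roots clinging together can wick solution across your gap and hold peat above 70% water by volume. Air-filled porosity is total porosity minus water content, so you could be entering 70% air for pots with under 20%.

Look beneath the lid without lifting the plants, since lifting can create bundles. Count the pots with no roots in solution, with separate roots, and with a continuous wet bundle. Oven-dry peat from several of each, and calculate percent water as 100 × grams lost / 60. Expect unconnected pots to be dry, and let the measurements decide for those with separate roots.

Run the model for each class and report its share of the plants, because an average pot may resemble none of them. Modelling the first days will need samples from fresh transplants, as a pot that is soaked now may have been dry before its roots crossed.

The 70% figure rests on limited observations. To confirm the cause, part a few bundles and see whether those pots dry relative to untouched ones.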